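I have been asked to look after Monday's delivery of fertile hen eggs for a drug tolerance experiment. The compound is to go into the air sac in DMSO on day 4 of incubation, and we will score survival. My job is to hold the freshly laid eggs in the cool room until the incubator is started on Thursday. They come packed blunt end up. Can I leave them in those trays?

Standing upright is a problem once an early embryo has had DMSO injected into its air sac, when even a few minutes means more deaths. That is why each dosed egg gets sealed and laid flat before the next is touched.

My eggs, though, will not even have started incubating. They contain no injected liquid and have formed no blood vessels, so ordinary storage is right. I will leave them blunt end up in their trays until Thursday, then set them horizontally, with turning, for the experiment.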